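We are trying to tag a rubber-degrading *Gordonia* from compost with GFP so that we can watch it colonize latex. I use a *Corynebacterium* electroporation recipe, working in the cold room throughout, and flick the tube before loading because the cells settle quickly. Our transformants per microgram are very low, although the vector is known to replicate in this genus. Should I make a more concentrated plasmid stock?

Rapid settling suggests aggregates, and extra DNA probably won't reach their interiors. Chilled washes can clump *Nocardia cholesterolicum*, which appears to transform better after room-temperature washing. Whether your *Gordonia* behaves likewise needs testing.

Halve one harvest, washing one portion cold and the other at bench temperature. Bring both to the same density, ice them equally and pulse identically. Examine each microscopically, then divide colonies by the product of DNA micrograms and fraction plated. Repeat on new cultures, adopting warmer washes if dispersion and yield improve. Distrust survival counts, since each aggregate produces just one colony.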